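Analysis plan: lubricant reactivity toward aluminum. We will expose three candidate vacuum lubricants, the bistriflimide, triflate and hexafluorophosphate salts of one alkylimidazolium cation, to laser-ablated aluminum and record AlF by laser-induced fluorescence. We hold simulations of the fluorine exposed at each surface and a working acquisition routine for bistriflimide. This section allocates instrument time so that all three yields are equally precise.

Allocations will follow each anion's measured signal relative to bistriflimide, r. Simulated exposure will not set them, because similarly exposed CF₃ groups on different anions can give yields more than tenfold apart.

Triflate starts at r = 0.07–0.10. Hexafluorophosphate, for which we have no measured response, gets a pilot that allows for a signal over tenfold below its exposure prediction. Reference averaging time will be multiplied by 1/r if signal shot noise dominates, or 1/r² if background does.

The triflate range rests on one apparatus, so we will confirm it by alternating with bistriflimide at identical fluence.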